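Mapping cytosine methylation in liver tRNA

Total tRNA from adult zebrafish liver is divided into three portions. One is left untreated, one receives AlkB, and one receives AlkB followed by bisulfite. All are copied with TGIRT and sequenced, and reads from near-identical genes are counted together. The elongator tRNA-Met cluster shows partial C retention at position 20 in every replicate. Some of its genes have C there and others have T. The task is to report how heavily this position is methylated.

Withhold the m5C call until you have tested the T-containing genes. Their transcripts can carry a modified uridine, probably acp3U, which survives AlkB and often reads as C after TGIRT. They can therefore create retention as well as dilute it, and dividing by the C-encoding share would magnify the error. Sort reads by gene differences outside position 20, then measure how often U-encoding transcripts read as C in the AlkB-only library. Accept methylation only if retention persists in C-encoding members or clearly exceeds the uridine contribution. Otherwise, report probable misincorporation at uridine.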